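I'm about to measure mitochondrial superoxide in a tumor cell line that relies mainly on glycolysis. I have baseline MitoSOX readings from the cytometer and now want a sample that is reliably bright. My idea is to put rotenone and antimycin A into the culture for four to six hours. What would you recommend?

Take the glucose away while the inhibitors are on. Wash the cells twice with warm PBS, then give both drugs in glucose-free medium, ideally with dialyzed serum, for your 4–6 hours. In ordinary medium, glycolytic cells may hardly brighten even at high doses. Starvation alone does little too, whereas the combination can brighten them greatly.

This doesn't hold in everyone's hands, so first try drugs and vehicle in both media. Gate out dead cells and use the shortest exposure that gives a clear median shift.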